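## Halving heat-killed food can arrest larvae

When planning dietary restriction in *C. elegans*, it is unsafe to assume that a ration supporting normal growth has food to spare. In liquid culture, halving a working ration of heat-killed *E. coli* can send larvae into dauer arrest instead of merely slowing their development. Live bacteria can be diluted roughly 30- to 40-fold before dauers form, though both margins rest on bench experience rather than a documented dilution curve.

## Pilot the ration first

Before restricting larvae, grow synchronized eggs on the full and intended reduced rations of heat-killed food, with three wells per condition and 25–50 eggs per well. Count adults on days 3–5, before their offspring mature, then confirm dauers by their survival in 1% SDS.

For a workable full ration, freeze and thaw the bacterial pellet, heat it at 80°C for 1 hour, and resuspend it in S medium at 9 × 10^9 cells/mL. Use 1.55 mL per well of a 12-well plate and renew the food every 3 days. Keep the worms at 20°C, shaking at 135 rpm.

A reduced ration on which larvae mature is usable for that batch of food. If only the reduced ration fails, the first thing to try is rearing larvae on the full ration. Confirm adulthood at about 72 hours, then wash the worms and split them between rations. Adults cannot enter dauer, but whether a given dilution extends their lives or starves them is unknown, so keep a full-ration control.

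If the full heat-killed ration also fails, try increasing it. Alternatively, try rearing larvae on live bacteria and switching adults to killed food, watching for live carryover.

## Why the margin may shrink

Young larvae enter dauer in response to scarce food, crowding or heat. Heating bacteria may destroy nutrients needed for growth. Heated cells might instead clump or settle out of reach, in which case adding nutrients might not help. Piloting the dilution and keeping larvae on a proven ration make sense under either explanation.

## Where this applies

The narrow margin applies to frozen, heat-killed HT115(DE3) in peptone-free liquid S medium. The full ration supports growth to adulthood in N2 and several mutants. Other bacterial strains, plates, gentler heating, UV or chemical killing, richer starting rations and dilutions under twofold are untested. Treat their margins as unknown and pilot them too.

By default, raise larvae on a proven full ration and dilute heat-killed food only after they reach adulthood.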